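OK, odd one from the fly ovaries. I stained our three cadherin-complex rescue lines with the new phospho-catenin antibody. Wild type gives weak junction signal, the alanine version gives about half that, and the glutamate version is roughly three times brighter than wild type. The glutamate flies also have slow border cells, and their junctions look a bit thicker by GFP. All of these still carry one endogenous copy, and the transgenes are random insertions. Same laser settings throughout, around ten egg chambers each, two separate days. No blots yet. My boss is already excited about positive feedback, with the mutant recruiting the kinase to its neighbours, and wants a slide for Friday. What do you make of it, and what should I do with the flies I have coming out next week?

My best bet is that the antibody binds the glutamate mutant directly. Glutamate can resemble the phosphorylated residue well enough, and every mutant molecule carries it, whereas only a fraction of wild type is phosphorylated. The halved signal in the alanine line fits with what the endogenous copy would give alone.

Next likeliest is simply more catenin at the junctions, from a stronger insertion or slower turnover, which could also explain the thickening and slow border cells. Measure phospho signal relative to junctional GFP in your existing images. If the difference disappears, abundance is enough to explain it. Feedback comes third, and needs evidence that the endogenous protein gains phosphate.

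Next week, split fixed ovaries from each line between lambda phosphatase and buffer with phosphatase inhibitors. Permeabilize, wash out the PBS because phosphate inhibits the enzyme, and treat for about an hour at 30°C with manganese before staining. If wild type goes blank while glutamate stays bright, the antibody is seeing the mimic. If the excess disappears, it is real phosphorylation, although that alone doesn't prove kinase recruitment.

Also lyse about ten pairs of ovaries per line with phosphatase inhibitors, and blot for phospho, total catenin and GFP. The tag adds about 27 kDa, separating transgenic from endogenous protein. Feedback predicts more phospho signal per unit of protein in the endogenous band, while direct recognition predicts a strong tagged band. Give the females wet yeast for two days first, and score border cell migration at stage 10, blind to genotype.

If those tests are ambiguous, stain the glutamate transgene in a null background or null clones, where no phosphorylatable site remains. I'd start those crosses now, and check a second insertion before attributing the migration defect to the mutation.

For Friday, show the images and GFP ratios as "Increased antibody staining in the glutamate line", with feedback as one possible explanation and the tests underway.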